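Results that inherit the same weakness can be unanimous and wrong. Suppose every winner selected from a library of mutated genes carries one particular change. That looks like repeated discovery of something useful. Yet a neutral variant can dominate before selection begins, possibly through an amplification bottleneck, so the winners are merely relatives.

Likewise, two antibodies against different parts of a repeat protein can both leave mouse tissue unstained, although denatured extracts contain it. Possibly its shape hides it from both. In each case, one fault could account for every observation.

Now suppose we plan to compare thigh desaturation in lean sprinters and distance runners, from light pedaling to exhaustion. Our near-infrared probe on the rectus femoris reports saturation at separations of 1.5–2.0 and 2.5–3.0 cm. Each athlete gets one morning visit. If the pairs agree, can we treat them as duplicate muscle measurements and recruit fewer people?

Those duplicates are relatives too. As the winners share an ancestor and the stains need an exposed target, both pairs sample the same fat. Here the signal would shrink without vanishing, which makes the fault easy to miss. The slope method largely removes thin absorbers such as skin pigment, but millimetres of fat remain in the measurement and desaturate less than muscle. Both falls are probably blunted, even in lean athletes, and a difference in fat could pass for a difference between sports.

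So agreement shows only that the choice of separation mattered little. Keep your full sample, count each athlete once, and measure fat at the probe site during that visit. Check whether total hemoglobin is higher at the long pair, which suggests layering. Then fit fall = a + b × thickness for each pair. If b is negative, ask whether sex or fitness explains it, and account for thickness before comparing the groups.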